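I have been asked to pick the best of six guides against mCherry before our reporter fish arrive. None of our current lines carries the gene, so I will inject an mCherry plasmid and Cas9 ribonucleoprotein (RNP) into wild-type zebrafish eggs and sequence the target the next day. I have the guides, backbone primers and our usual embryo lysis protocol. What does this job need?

First I need to ask which molecules my PCR will sample. Much of the plasmid appears to stay in the cytoplasm, unedited. If a fraction f is nuclear, whole-embryo lysate shows only f times the nuclear editing, so good guides could look dead. I need nuclei.

I will inject 10 pg of plasmid into the cell, then about 3 fmol of RNP into the yolk, twice the genomic dose. Separate injections prevent cutting in the needle.

At 24 hours, I will dechorionate and wash 20 embryos per guide, then homogenize them in 20 µL of ice-cold buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6). After 8 minutes at 10,000 × g, I will resuspend the pellet in 200 µL of buffer, underlay 200 µL of 1 M sucrose in PBS, and spin for 8 minutes at 5,000 × g, repeating this cushion once. All spins are at 4°C. Proteinase K digestion, heat inactivation, PCR and TIDE follow.

The evidence is thin, so I will also amplify the saved first supernatant to check for enrichment.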